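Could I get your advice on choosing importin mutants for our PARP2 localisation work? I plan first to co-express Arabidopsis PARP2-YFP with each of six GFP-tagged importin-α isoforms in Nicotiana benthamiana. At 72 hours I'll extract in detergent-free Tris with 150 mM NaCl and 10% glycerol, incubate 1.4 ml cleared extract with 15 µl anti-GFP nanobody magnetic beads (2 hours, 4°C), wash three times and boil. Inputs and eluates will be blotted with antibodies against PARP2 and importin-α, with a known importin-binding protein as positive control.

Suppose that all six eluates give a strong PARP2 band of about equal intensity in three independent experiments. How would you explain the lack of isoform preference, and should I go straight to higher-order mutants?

Six equally strong bands make me wonder whether PARP2 is reaching the beads without any importin. It could stick to the matrix or to the bait's GFP, although that sort of background is usually fairly weak. But look at its own tag. YFP differs from GFP by only a few residues, and standard anti-GFP nanobodies bind it very well. The beads will therefore capture PARP2-YFP directly in every tube, giving similar bands whichever isoform is present. Replicates will reproduce this faithfully, and the positive control won't expose it. PARP2-YFP expressed alone should give much the same band.

To measure binding, you need PARP2 with a tag that the nanobody ignores, such as HA or mCherry. Repeat the six pull-downs with that construct, include free GFP as a negative bait, and compare PARP2 recovery relative to input and captured importin.

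So the apparent lack of preference is explained by direct capture and says nothing about redundancy. Don't go to higher-order mutants on this evidence. Retag PARP2 first, and let that result guide your choice.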